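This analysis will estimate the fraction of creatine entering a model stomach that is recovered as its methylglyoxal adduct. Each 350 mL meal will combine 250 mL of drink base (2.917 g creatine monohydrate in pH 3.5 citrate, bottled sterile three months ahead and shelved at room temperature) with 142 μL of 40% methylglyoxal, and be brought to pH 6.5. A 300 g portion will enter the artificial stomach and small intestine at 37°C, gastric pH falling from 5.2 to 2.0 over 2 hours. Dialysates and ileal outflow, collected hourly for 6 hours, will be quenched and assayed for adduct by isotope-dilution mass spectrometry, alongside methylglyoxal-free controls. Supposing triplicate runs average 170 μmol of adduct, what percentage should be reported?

The nominal calculation is simple. At 149.15 g/mol, 2.917 g of creatine monohydrate is 19.56 mmol, of which 300/350, or 16.8 mmol, enters the stomach. Recovery of 170 μmol would then be 1.0%.

If that figure were wrong despite clean controls, the fault would probably lie in the denominator. Isotope dilution and quenching protect the adduct measurement, and methylglyoxal-free meals reveal background, but none establishes how much creatine survived storage.

Dissolved creatine cyclises to creatinine without any microbial help, and the reaction is particularly fast around pH 3.5. Room-temperature losses are appreciable within days, so three months should convert most of it. Adjusting the meal to pH 6.5 slows further loss but cannot restore the creatine on the timescale of the experiment. Creatinine does not directly yield the same adduct. Further cyclisation during two hours in the stomach is minor by comparison and occurs after the input is defined.

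The 1.0% figure should therefore not be reported as the fraction of entering creatine. If, as a rough illustration, 10 to 40% survived, the input would be 1.7 to 6.7 mmol and the recovery about 2.5 to 10%. The true value is probably several times the nominal one, but cannot be fixed from these data. Creatine should be measured in the meal at feeding, by a method that separates it from creatinine, and the result reported as 17 divided by the millimoles of creatine in the 300 g portion, in percent. Alternatively, the runs should use freshly dissolved creatine.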